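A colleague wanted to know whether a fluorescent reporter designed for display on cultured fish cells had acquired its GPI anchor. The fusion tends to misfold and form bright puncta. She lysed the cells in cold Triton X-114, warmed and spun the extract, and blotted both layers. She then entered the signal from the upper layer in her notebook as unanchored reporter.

That label is premature, because aggregated reporter can stay in the upper layer with its anchor intact. She should repeat the experiment, exposing lysate to 3 M guanidine hydrochloride for 45 minutes before any partitioning. Diluting to 0.5 M permits separation but can leave PIPLC inactive, so she should keep only the detergent layer and dilute it twelvefold with 0.1% Triton X-114 before digestion. After another separation, loss from detergent only in the PIPLC-treated tube indicates anchoring. The approach is unproven for this reporter, so she should verify cleavage of an endogenous anchored protein alongside it.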